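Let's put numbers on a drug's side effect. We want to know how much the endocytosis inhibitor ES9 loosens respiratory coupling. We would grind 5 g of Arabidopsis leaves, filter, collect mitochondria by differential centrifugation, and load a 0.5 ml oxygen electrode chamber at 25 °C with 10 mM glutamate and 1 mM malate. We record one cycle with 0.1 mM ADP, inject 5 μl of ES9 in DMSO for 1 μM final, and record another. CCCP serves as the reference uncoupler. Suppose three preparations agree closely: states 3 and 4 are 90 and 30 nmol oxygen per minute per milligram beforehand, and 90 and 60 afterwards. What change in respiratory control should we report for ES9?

The electrode reports only net oxygen change, so I need to ask whether anything besides ES9 could double state 4 while leaving state 3 alone. The injection gives about 1% DMSO. That would have to add a leak as large as the whole original resting rate, whereas mitochondria generally tolerate this concentration with small changes. Oxygen dissolved in the solvent can cause a brief step in the trace, but not a sustained slope.

What would a second cycle look like without the drug? A crude leaf pellet contains ATPases that regenerate ADP, and the second cycle leaves more ATP for them. But the first state 4 already includes recycling from about 0.1 mM ATP. Doubling ATP could double that rate only if nearly all resting respiration came from unsaturated ATPases, which is unlikely. I would expect a ratio still near 3, and a DMSO-only run would check both solvent and cycle order. Oxygen should last, too, since each 50 nmol ADP addition needs roughly 10 nmol of the approximately 125 nmol O₂ present.

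The pellet will also contain thylakoids. They add protein, which cancels in the ratio, and without an added acceptor they should exchange little oxygen in room light and essentially none in a covered chamber. The unchanged state 3 fits partial uncoupling, because respiration with ADP can already be near the limit of substrate oxidation.

I would report that 1 μM ES9 lowers the respiratory control ratio from 3.0 (90/30) to 1.5 (90/60), a fall of 1.5, or 50%. State 4 doubles with no change in state 3, consistent with partial uncoupling, since complete loss of control would give a ratio of 1.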